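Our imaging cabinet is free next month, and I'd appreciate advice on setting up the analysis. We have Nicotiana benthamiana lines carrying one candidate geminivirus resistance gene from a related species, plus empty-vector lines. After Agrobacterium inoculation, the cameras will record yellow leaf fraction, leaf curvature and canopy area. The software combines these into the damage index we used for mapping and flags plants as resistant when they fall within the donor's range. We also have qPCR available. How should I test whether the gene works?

Export the three measurements separately and turn off the resistant flag. One gene may provide only part of the donor's protection, lowering virus tenfold or more and keeping leaves green while they curl as much as ever. Curvature would then hold the index outside the donor's range, whether a camera or a person did the scoring.

First, look at your mapping data. Resistant homozygotes that fared worse than the donor predict incomplete protection, and intermediate heterozygotes suggest that dosage matters.

Second, grow about ten inoculated plants per independent line, which can reveal large effects, plus mocks of each line. Express every trait relative to those mocks, and hide genotypes from whoever adjusts the image thresholds. Do not add the traits together or select the worst one.

Third, image at roughly 10, 14 and 28 days, shifting the dates to suit disease in the controls. A small curvature difference may disappear early, and yellowing may arrive late.

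Fourth, compare each line with the empty-vector plants using one Mann–Whitney test per trait and date, and correct for the number of comparisons.

Fifth, run qPCR on young tissue. Fold reduction equals control load divided by line load. Plot each trait against load, because the evidence for this kind of split covers only one gene, host and virus, and your responsive trait could differ.

Sixth, repeat the experiment with that trait declared in advance. The gene confers resistance if independent lines again have less virus and improve in at least one symptom. Report unchanged traits as incomplete protection. Better appearance without less virus points to tolerance.

Finally, confirm a success with a bacteria-free inoculation, since an immune receptor could simply hinder Agrobacterium. If nothing improves, verify the splice isoform and look for the protein before rejecting the gene. Short isoforms can be inactive, and abundant transcript does not guarantee protein.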